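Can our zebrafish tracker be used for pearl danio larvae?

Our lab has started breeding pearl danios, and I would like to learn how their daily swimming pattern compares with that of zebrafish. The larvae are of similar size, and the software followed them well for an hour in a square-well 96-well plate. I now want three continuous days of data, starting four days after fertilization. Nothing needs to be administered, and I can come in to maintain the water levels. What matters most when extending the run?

Pilot a plate sealed with optical qPCR film before starting the species comparison. Zebrafish tolerate this from about day 4 to day 7, even though it looks as if they would run short of oxygen. That tolerance cannot be assumed for pearl danios.

The reason to try is that maintaining levels by hand leaves a sawtooth in salinity, with a slow climb during evaporation and a sharp fall at each addition. This may be why zebrafish reportedly behave less robustly in refilled plates, but neither the cause nor the size of the difference is established.

House the larvae singly in wells filled to the top, dry the plate surface, and smooth the film across, securing each rim. Include extras, because wells with bubbles can mislead the tracker and must be discarded from the analysis. Calibrate detection through the film under day and night lighting, then leave it in place.

Run open, refilled siblings alongside. After excluding leaks and late bubbles, compare health and last-day activity. If the sealed larvae do well, seal both species. Otherwise, keep both open and replace lost water daily.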